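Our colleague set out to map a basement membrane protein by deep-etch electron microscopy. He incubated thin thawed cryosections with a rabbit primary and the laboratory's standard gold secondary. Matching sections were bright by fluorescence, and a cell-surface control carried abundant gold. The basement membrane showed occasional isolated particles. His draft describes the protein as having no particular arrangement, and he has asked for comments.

He should repeat the staining with unconjugated goat anti-rabbit IgG after the primary, followed by gold anti-goat IgG. His present images hold too few particles to reveal or exclude a pattern. Gold conjugates probably have difficulty entering dense matrix, a problem that neither fluorescence nor an exposed control would detect. An unconjugated bridge may get further in and provide additional, more accessible attachment points.

He can begin with two to three hours of bridge at his fluorescent secondary's concentration, wash, and apply gold at about 1:15 for two hours. The blocker should be 2% IgG-free BSA, since goat serum would capture the new conjugate.

The remedy has not been widely tested across targets. He should therefore score particles per unit length beside a repeat of his original staining, using primary-omitted and bridge-omitted sections to judge background. Any resulting map must allow for up to roughly 10–15 nm of added linkage, so it could support widely separated layers but not distinctions of 10–20 nm.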